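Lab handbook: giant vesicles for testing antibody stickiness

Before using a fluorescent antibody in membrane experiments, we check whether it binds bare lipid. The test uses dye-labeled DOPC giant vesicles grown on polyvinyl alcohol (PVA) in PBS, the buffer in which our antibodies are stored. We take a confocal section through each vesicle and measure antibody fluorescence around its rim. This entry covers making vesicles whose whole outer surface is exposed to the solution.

PBS changes how vesicles must be collected. In dilute buffer they grow as closed spheres that a tap sets free, but at physiological salt they form crowded domes anchored to the film, and a tap brings them off in bunches. Steps 2 and 5 therefore matter most.

1. Spin coat plasma-cleaned glass with 5% PVA (molecular weight about 145,000), then dry it for 30 minutes at 50°C. This makes the layer on which lipid swells.
2. Apply only a little lipid, evenly, so that vesicles have room to grow apart. Begin with 5 µl at 1 mg/ml across a 22 mm circle, or about 1.3 µg/cm². For another area, multiply the cm² by 1.3 and divide by the stock concentration in mg/ml to get microliters.
3. Remove solvent under vacuum for two hours or longer. Add 1 ml of PBS and wait about an hour. DOPC needs no heating.
4. Inspect the film plane and a plane a few micrometers above it. The two views distinguish packed domes from separate spheres.
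5. Gently draw 200 µl of buffer in and out just above the film, so that flow lifts the vesicles away. Never tap the chamber. Do not sonicate either, because a few seconds leaves smaller vesicles carrying tubules and debris.
6. Treat the imaging chamber with 3 mg/ml beta-casein for five minutes so that vesicles do not burst on the glass. Transfer with a cut tip to limit shear.
7. Assess the transferred sample, since this is what the antibody will meet. Look for clean, solitary vesicles about 10 to 100 µm wide. If rings touch in bunches, use less lipid and avoid bumps. If vesicles are small or contain tubules, pipette more softly.

Support for this recipe is qualitative and limited to DOPC, so the load may need adjusting. Before adopting charged lipids, tap one chamber, pipette a matching one, and count single, clustered and defective vesicles.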